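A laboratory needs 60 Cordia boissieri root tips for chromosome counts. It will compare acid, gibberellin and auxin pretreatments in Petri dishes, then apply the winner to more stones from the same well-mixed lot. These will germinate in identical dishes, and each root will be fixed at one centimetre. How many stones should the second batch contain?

Variation between seed lots is the obvious concern, but both batches come from one. A subtler matter is that a single environment ranks all the treatments, which underrates any that work best elsewhere. Bacterial mutants can similarly seem unprotected by indole when tested only at the dose that suits their parent. In Cordia, dishes favor gibberellin alone, although the full combination beats it in watered soil, so growers must test in containers before dropping steps.

These roots, however, are harvested in dishes. A reversal in soil could be entirely real without changing their number.

Take the dish winner and divide 60 by its proportion of usable roots, using the lower confidence limit to allow for sampling error. If that limit were 0.30, the batch would need 200 stones.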